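Acid hydrolysis is supposed to turn a cellulose powder wholly into measurable sugars. With some coarse grades, the standard hour of swelling leaves a residue and glucose reads low, probably because acid is slow to enter the tightly packed particles.

Viability PCR should exclude dead microbes from a count, using a dye that enters them and blocks copying of their DNA. In Halobacterium, some still register as living, because salt weakens the dye and a surface layer probably obstructs it. Both methods understate a response when the reagent apparently falls short of its destination.

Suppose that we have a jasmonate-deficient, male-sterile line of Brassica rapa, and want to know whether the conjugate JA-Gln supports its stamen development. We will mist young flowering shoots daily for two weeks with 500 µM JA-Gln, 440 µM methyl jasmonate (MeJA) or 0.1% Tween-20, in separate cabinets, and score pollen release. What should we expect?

Again something applied externally has to work internally, and intervening material can hide its effect.

| Part | Cellulose | Halobacterium | Brassica |
|---|---|---|---|
| Agent | Acid | Dye | JA-Gln |
| Suspected obstacle | Dense packing | Surface layer | Closed bud |
| Target | Particle interior | DNA | Anthers |
| False reading | Less glucose | Cell alive | Conjugate inactive |

We should suspect that MeJA will rescue and JA-Gln won't, whatever its true activity. In the related Arabidopsis, sprayed MeJA works reliably, free jasmonic acid poorly, and the active hormone JA-Ile scarcely at all, probably because of delivery.

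To learn whether Brassica behaves likewise, add at least six plants sprayed identically with 500 µM JA-Ile. If both conjugates fail, the test is inconclusive, even if whole flowers contain them. Unlike a powder, a bud must keep developing after it is opened, so try careful application inside it, an untested option. Interpret a JA-Gln failure only when JA-Ile succeeds by that same method.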